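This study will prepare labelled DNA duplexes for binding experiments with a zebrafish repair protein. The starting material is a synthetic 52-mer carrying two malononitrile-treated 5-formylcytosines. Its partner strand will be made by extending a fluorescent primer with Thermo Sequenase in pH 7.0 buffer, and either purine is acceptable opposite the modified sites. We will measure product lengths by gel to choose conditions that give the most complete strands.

The freedom to accept either purine matters, because the two have different consequences for yield. Both are inserted opposite this adduct at neutral pH, but A leaves the polymerase prone to stalling. Treating the sites as T and supplementing dATP would send more strands into that pause, with two opportunities on each template.

We will instead favour G, using 150 µM dGTP, 37.5 µM dATP and 75 µM of each remaining dNTP. Primer (3 pmol), template (4 pmol) and enzyme (2 U) will be incubated in 10 µL at 60 °C for two hours, without terminators.

The outcome will be full-length signal divided by the sum of full-length and stalled signal. Support for these conditions is limited to a few short synthetic templates, so an equimolar reaction will run alongside as a check. Should stalls still dominate, we will step dATP down, stopping if its shortage creates bands elsewhere. Some residual pausing is expected. The finished duplexes will be recorded as a mixture enriched for G opposite the adducts.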